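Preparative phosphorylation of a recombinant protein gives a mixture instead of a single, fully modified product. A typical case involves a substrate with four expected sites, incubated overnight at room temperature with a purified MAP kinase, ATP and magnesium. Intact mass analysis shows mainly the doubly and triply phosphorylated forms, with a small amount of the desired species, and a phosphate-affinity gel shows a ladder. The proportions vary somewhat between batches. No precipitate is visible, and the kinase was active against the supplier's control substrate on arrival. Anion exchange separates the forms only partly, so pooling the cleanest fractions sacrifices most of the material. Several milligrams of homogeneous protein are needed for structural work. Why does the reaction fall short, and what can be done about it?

Most likely, one or two sites are intrinsically slow and the reaction runs down before they fill. MAP kinases can modify sites at very different rates, depending on serine versus threonine, local sequence and position relative to the docking motif.

To find the limitation, split an overnight reaction into aliquots receiving fresh kinase, fresh Mg-ATP, both or neither, and compare intact masses four hours later.

- If kinase helps, it was limiting or losing activity. Use about 1:20 kinase to substrate by moles, with 1 to 2 mM DTT at pH 7.5 and 25 to 30 °C, and add a second dose midway.
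- If ATP helps, depletion or ADP inhibition is likely. Use 2 to 5 mM neutralised ATP and 10 mM magnesium chloride, with phosphoenolpyruvate and pyruvate kinase for regeneration.
- If neither helps, check for contaminating phosphatase by incubating ATP-free product and looking for phosphate loss. Repurify or add inhibitors if so. Otherwise, suspect an inaccessible or poorly recognised site, and map it by MS/MS.

For a resistant site, try another MAP kinase or, if the structural question allows, change threonine to serine or remove a dispensable site. With JNK1, a site N-terminal to the docking motif can be too slow to finish, so moving the motif ahead of it may help. That may not hold for every substrate, so check a small batch by intact mass. Coexpression with activated kinase is a good fallback at scale.

Optimise in 50 µL reactions, watch for a fifth phosphate as you push harder, and save anion exchange for polishing. Underphosphorylated fractions can be desalted and reacted again.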